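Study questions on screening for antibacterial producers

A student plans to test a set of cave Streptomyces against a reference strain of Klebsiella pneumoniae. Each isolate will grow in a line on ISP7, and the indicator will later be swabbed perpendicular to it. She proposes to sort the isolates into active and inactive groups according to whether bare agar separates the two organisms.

Question 1. Which isolates would her rule put in the wrong group?

It would misclassify those whose inhibition appears only at a distance. On ISP7, K. pneumoniae ATCC 13883 grows close to certain cave Streptomyces but is partly or completely inhibited farther along the streak. Such isolates are active even though no bare agar separates them from the indicator. Her measurement is adequate for a single zone that starts at the producer, but a zero does not establish inactivity.

Question 2. How should she prepare and read the plates?

She should inoculate each producer as one central line on a square ISP7 plate, with an inactive isolate on a matching plate as the control. Both need 7 days at 28°C. She should grow the indicator overnight on LB agar at 37°C, then suspend several similar colonies in LB broth to an OD625 of 0.08–0.13 (0.5 McFarland). The suspension is swabbed perpendicular to the producer in streaks 2 cm apart, and the plates are incubated overnight at 37°C.

The decisive change is to compare every part of each streak with the corresponding part of the control. She should record both boundaries of each affected zone and distinguish complete inhibition from impaired growth.

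Question 3. Suppose a streak touches the producer but has a faint, doubtful patch halfway along. How should she classify the isolate?

Because this patch is ambiguous, she should repeat the test beside the control, swabbing replicate streaks toward and away from the producer. A patch that follows the swab stroke, appears in the control or does not recur calls for correcting the inoculation or plates and retesting. True inhibition returns at the same distance in both directions while the control grows evenly. On seeing that result, she should place the isolate in the active group and record the zone's position.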